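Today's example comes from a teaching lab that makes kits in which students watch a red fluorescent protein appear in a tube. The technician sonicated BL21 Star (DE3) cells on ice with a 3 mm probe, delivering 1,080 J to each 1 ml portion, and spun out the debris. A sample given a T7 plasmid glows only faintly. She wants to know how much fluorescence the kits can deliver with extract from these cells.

Quoting that faint signal would probably undersell the extract. BL21 Star works well straight after clarification when sonicated at about 540 J/ml, but she delivered double that, which costs activity. Run-off can recover some, even for T7 expression. She should hold the supernatant at 37°C for an hour, spin again at 12,000 × g for 10 minutes at 4°C, and flash-freeze the new supernatant. The gain is uncertain and the doses depend on the setup, so she should assay an untreated portion alongside. Always choose sonication energy and run-off together.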